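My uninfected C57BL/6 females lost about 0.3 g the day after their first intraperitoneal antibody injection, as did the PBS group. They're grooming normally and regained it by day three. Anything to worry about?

No, that's nothing to worry about. A 0.3 g dip is only about 1.5% of a 20 g mouse, well within daily variation. Since the PBS group did the same, handling and injection stress is the likeliest explanation.

Carry on as planned, with the usual monitoring:

- Weigh at the same time of day, since feeding alone can shift weight this much.
- Contact the vet staff if you see continuing loss, hunching, ruffled fur or a swollen abdomen, and follow your protocol's weight limits.
- If you're giving repeat doses, especially of a non-mouse antibody, watch the mice for 30 to 60 minutes afterward, as sensitization can occasionally cause an acute reaction.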